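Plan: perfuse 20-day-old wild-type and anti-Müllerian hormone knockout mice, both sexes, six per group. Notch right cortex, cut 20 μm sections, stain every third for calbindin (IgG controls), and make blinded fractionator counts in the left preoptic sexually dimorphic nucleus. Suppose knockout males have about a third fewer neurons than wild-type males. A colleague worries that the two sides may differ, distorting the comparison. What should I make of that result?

If this result turned out to be wrong despite clean IgG controls and blinded counts, I would look first at what decides which cells get counted, namely the side you choose and the marker you use.

Your colleague's concern would matter if you counted different sides in different groups. The notch prevents that by identifying the right hemisphere even when a section flips, so you always compare left with left. Any ordinary asymmetry then applies to both genotypes. For the deficit to disappear in a bilateral total, the knockout would have to gain on the right what it lost on the left. Starting from equal sides, that means about 67 cells on the left and 133 on the right for every 100 per side in wild types. Such a twofold, genotype-specific asymmetry is very unlikely from removing a circulating hormone that reaches both sides.

The step your controls really cannot see is whether a neuron is absent or simply makes too little calbindin to be counted. IgG controls reveal nonspecific staining, but say nothing about missed cells. A technical staining failure would have to hide a third of the cells selectively in knockouts, which is unlikely when the groups are processed together. A biological reduction in calbindin expression is possible, but that would still be a real change in the population that defines this nucleus, so it affects only your wording.

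I would take the result at face value: at 20 days, males lacking anti-Müllerian hormone have about a third fewer calbindin-positive neurons in the left nucleus, supporting a role for the hormone in its male-typical development. Your females will show how far this narrows the sex difference and whether the effect is specific to males. State which side you counted and avoid claiming cell death, but you do not need bilateral counts to trust the comparison.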